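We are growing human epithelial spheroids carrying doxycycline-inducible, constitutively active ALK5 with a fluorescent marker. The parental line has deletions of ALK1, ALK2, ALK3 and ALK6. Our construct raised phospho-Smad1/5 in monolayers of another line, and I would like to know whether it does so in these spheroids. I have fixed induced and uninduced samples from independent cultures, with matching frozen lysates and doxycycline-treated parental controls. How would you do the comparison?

A straightforward comparison of induced and uninduced samples will answer this. An activated receptor becomes harder to interpret when a related receptor is already generating the same phospho-signal, because the transgene can occupy a shared type II receptor and push the total below normal. Your line lacks all four BMP type I receptors, so there is no such signal to take away. You do not need an arm with extra type II receptor.

1. Confirm induction using the fluorescent marker. Blot for phospho-Smad2 as well, since that shows whether the kinase is active on its usual substrate.

2. Stain all groups together for phospho-Smad1/5, with a nuclear counterstain. Include a sample without primary antibody, and use BMP-treated cells with intact receptors as a positive control.

3. Image spheroids of similar size at similar depths. Keep the settings fixed and avoid saturation.

4. Outline nuclei using the counterstain, subtract background, and calculate mean nuclear intensity for each spheroid. Average those values within each independent culture.

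5. Subtract the uninduced value from the induced value for each culture, and report the mean difference with a confidence interval. Avoid fold changes if the baseline is near zero. Check that doxycycline-treated parental spheroids resemble the uninduced ones.

6. Confirm the result in the lysates, normalizing to total Smad1. Check the band size, because some phospho-Smad1/5 antibodies also recognize phospho-Smad3.

Read an increase as phosphorylation brought about by the construct. If the signal stays flat while phospho-Smad2 rises and the positive control works, report that activated ALK5 produces no detectable Smad1/5 phosphorylation in this line under these conditions. A flat result here cannot be concealing a loss of BMP receptor output.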